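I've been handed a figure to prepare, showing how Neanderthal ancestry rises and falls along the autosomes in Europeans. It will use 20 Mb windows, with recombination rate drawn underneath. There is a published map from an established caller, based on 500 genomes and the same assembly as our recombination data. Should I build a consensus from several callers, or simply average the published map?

Most people would first worry about mismatched coordinates, but both datasets use one assembly.

What gives me pause is comparing an inferred score across regions that differ in how easily they are scored. The easier regions can look richer than they are. Neanderthal tracts are longer and more detectable where recombination is low, which is probably why some callers and thresholds produce negative fine-scale correlations. At tens to hundreds of kilobases, the maps agree only weakly with one another.

For the choice of caller to spoil my figure, I would have to be displaying that detail. My windows are 20 Mb wide, comfortably above the several megabases at which these maps agree well. A consensus would give much the same outline.

I'll use the published map, average ancestry over the callable bases in each window, plot recombination in the same windows, and name the source in the legend.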